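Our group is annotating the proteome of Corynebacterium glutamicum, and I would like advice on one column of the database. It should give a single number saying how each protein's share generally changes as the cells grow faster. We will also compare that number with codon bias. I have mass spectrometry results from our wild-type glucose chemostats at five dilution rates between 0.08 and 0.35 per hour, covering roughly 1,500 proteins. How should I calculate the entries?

Treat your chemostats as one input among several. Their slopes mix general growth dependence with glucose limitation and measurement error, so another laboratory could find the opposite direction for many proteins. Even the overall relationship with codon bias could vanish or flip.

1. Find all wild-type, steady-state datasets, batch or continuous, whose fastest growth is at least double their slowest. Include ribosome profiling if synthesis is an acceptable proxy. This search matters most, and you want dozens of conditions in total.
2. Match identifiers to one reference genome. Express everything as copy fractions, dividing mass fractions by molecular weight and rescaling each sample to sum to one.
3. Within each dataset, retain proteins seen in at least half the conditions. Add a pseudocount near the smallest detected fraction, about 10⁻⁸. Repeat with zeros treated as missing, since they can control a fit.
4. Regress ln(fraction) on growth rate within each dataset, using three or more conditions. Record the slope k and standard error SE. Pooling the raw points would let laboratory offsets pass for growth effects.
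5. Enter Σ(k/SE²)/Σ(1/SE²) for each protein found in most datasets. Inspect the weights in case a small dataset dominates through accidentally tiny errors.
6. Report how often signs agree, and how each dataset's slopes relate to codon bias.
7. At several subset sizes, draw about 100 random sets of conditions, recompute the column, and plot its correlation with codon bias against size. A curve that has not leveled off suggests noise is still weakening the association.

These thresholds and weights are practical defaults, so vary them. The benefit has been examined in few species, and step 7 lets you check it in yours. If no other suitable data exist, label the entries provisional. Tell users that the combined values average over environments, and that disagreement between sources may include real regulation.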